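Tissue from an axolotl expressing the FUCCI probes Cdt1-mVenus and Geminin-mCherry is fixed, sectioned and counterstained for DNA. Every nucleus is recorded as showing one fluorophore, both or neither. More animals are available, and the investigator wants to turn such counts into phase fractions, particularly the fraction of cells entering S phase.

A fixed nucleus shows whichever probes were stable at that moment. Cdt1-mVenus accumulates in G1 and is destroyed during replication, while Geminin-mCherry builds from around S entry until mitosis. They therefore overlap at G1/S. However, the axolotl Cdt1 probe returns before division, possibly because its destruction stops after S phase. The double-positive fraction D is thus the sum of G1/S and G2/M, and calling it all G1/S overcounts by the second term.

The two groups differ in their history, since only G2/M cells have recently copied their DNA. A short EdU pulse misses both, as one has not detectably started and the other has finished. A pulse reaching back across G2 labels only the latter. The procedure follows from this.

1. Supply EdU until fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. In spinal cord, G2 plus M takes about 9 hours.
2. Identify mitoses by condensed chromatin and count them separately.
3. Score the remaining mVenus-only nuclei as G0/G1 and mCherry-only nuclei as S/G2. Leave dark nuclei unassigned, and investigate silencing or signal loss if they are common.
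4. Confirm that mitoses and most mCherry-only nuclei contain EdU, while mVenus-only nuclei essentially lack it. Lengthen the pulse if mitoses are unlabeled, and shorten it if many mVenus-only nuclei are labeled.
5. Score EdU-negative double-positives as G1/S and EdU-positive ones as G2/M. If u is the negative share, the tissue's G1/S fraction is D × u.

Without u, report D as "G1/S or G2/M." A value from synchronized tissue cannot be borrowed for unsynchronized tissue. Nor does one D establish proliferation rate or synchrony, so use a time course.

This derivation depends on the second overlap, and findings differ between laboratories. Test that premise by following live cells with your construct through a complete cycle.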